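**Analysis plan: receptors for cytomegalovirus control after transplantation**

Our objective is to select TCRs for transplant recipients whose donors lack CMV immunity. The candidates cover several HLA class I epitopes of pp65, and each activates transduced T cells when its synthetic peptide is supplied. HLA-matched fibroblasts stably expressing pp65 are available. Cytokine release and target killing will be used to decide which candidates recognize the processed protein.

The first screen will include fibroblasts and an unrelated HLA-matched epithelial line, each expressing no, low or high levels of full-length pp65. Fibroblasts alone might display an epitope too sparsely to activate a worthwhile receptor. Nonresponse will justify exclusion only where another TCR against that same epitope responds antigen-specifically. If none responds anywhere, we will increase expression and try a further cell type. Support for this safeguard is limited and comes from hepatitis B, so we will examine antigen dose within each background and compare backgrounds at similar pp65 and HLA levels.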